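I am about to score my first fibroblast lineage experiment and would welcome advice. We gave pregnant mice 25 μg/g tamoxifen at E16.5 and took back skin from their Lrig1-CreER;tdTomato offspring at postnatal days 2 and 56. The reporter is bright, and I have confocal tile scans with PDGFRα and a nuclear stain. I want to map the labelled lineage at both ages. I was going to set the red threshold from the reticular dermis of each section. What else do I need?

A quick map made with that threshold could erase a whole layer of real label and show a lineage neatly confined to the upper dermis. When Lrig1-CreER recombines efficiently at E16.5, reticular fibroblasts are among the labelled cells, so they cannot define background.

Begin with uninduced mice of the same genotype and ages, imaged at identical settings. Set the threshold from their background fluorescence, and record any distinctly red cells as leakiness. Then use one induced litter as a pilot to count how many cells recombined. Neither dose nor brightness tells you that.

Let the answer set your expectations. If labelling is sparse, look for it mainly in dermal papilla and arrector pili. If it is efficient, adult skin should also show papillary label, abundant sheath label and reticular label. The fat should be mostly blank apart from occasional Sca1+ cells. Reticular signal is no reason to drop a mouse.

Draw the compartments with the red channel hidden. Within each, count reporter-positive PDGFRα+ cells and divide by all PDGFRα+ cells, animal by animal. Give the sheath its own category so that it does not swell the count between follicles, and tally mature adipocytes separately from the stroma around them.

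Check the deep cells with markers appropriate to each age. CD26 identifies papillary fibroblasts at day 2 but stains most reticular fibroblasts in adults. At day 56, use Sca1 for lower dermal cells, as Dlk1 protein has disappeared. Confirm that the adults share a hair cycle stage, because Lrig1 expression rises sharply in anagen.

If you want to claim that the lineages stay separate, add Dlk1-CreER mice induced at E16.5, whose label should remain deep in adult telogen skin.

Take particular care to measure the reticular fraction at day 2. The broad pattern rests mainly on limited adult material, and pups may differ.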